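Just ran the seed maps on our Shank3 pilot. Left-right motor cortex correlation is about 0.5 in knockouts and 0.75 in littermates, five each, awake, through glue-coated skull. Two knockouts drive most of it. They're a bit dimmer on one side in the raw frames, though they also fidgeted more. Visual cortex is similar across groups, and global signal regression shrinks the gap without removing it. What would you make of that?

I wouldn't call it a phenotype yet. Two animals drive the gap, and both have reasons for artificially low correlation.

- Uneven optics are my first suspect. Cloudy glue or poor illumination lowers signal relative to noise on one side, which could spare visual cortex. Check whether the dim area overlaps motor cortex and has blurred vessels, then relight it, or mask cloudy patches and their mirror pixels. Recoating won't fix defects within the glue.
- Movement could add artifacts or real asymmetric motor activity. Recompute using equal amounts of quiet time per mouse, dropping a few seconds around each fidget.
- A real difference remains possible if it survives both checks and appears in the other three knockouts.

Global signal regression doesn't settle this, because it removes neither local noise nor one-sided movement effects.

The quickest check is to correlate neighboring pixels within each motor cortex. If the dim side correlates poorly even with itself, suspect measurement quality. Apply hemodynamic correction too, if you have a reference channel.

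Then reimage those two after more habituation. Plot every mouse, report results with and without the pair, and set brightness and motion criteria blind to genotype before running a larger cohort. If the glue is patchy, consider NOA61 optical adhesive under a coverslip for that cohort, since you can remove defects before UV curing. Results vary between labs, so check it in a couple of mice first.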